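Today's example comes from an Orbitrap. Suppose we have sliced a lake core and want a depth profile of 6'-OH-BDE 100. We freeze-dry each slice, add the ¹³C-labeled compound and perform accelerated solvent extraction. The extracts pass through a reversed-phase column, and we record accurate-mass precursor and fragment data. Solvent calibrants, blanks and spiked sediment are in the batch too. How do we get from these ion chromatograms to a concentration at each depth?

In data like these, one analyte is spread over two peaks. Some 6'-OH-BDE 100 changes, probably by rearrangement, into an unidentified OH-pentaBDE that leaves the column slightly sooner, and the labeled compound does likewise. Extraction encourages the change, so your calibrants give little warning of it, and a better detector cannot undo it.

If you keep only the familiar peak, you lose whatever fraction converted. Should half convert, half your signal goes, and a low-level slice may look empty. The label compensates only while both forms convert equally and enough parent survives to measure.

So begin by overlaying a calibrant and the extracted spike. Find the product in the native and labeled traces, note its offset, and estimate its share, because there is no established figure. Make the window wide enough for both peaks and for matrix shifts. Then let the labeled trace show you where the pair sits in every injection.

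Count a native peak only when it lines up with its labeled partner and gives the confirming fragment. Accurate mass alone cannot exclude other OH-pentaBDEs. Look at the product position even when there is no parent, and flag any detection made there alone.

Now comes the essential step. Add the two native areas, add the two labeled areas, and divide the first total by the second to get R. Do this for calibrants and blanks too. Plot calibrant R against the native/labeled concentration ratio to obtain slope a and intercept b. Each slice then contains [(R − b)/a] × M/W ng/g, for M ng of label and W g of dry sediment.

We are assuming that the two compounds respond similarly, which is unverified. Check also that the product's share agrees between traces, since disagreement suggests unequal conversion, an impure standard or a hidden isomer. Finally, calculate label and native spike recoveries from the totals and show them beside your profile, because sediment values can still be nearly twofold low.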